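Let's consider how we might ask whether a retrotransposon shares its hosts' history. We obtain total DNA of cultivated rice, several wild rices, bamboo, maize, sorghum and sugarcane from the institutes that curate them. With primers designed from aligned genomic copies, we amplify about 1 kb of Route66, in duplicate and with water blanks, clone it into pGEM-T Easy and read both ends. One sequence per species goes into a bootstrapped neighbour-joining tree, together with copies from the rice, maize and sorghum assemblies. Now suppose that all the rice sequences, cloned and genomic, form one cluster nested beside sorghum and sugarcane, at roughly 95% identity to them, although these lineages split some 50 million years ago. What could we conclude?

A false case for transfer could arise if a rice DNA stock were mislabelled or contained sorghum or sugarcane DNA. Duplicates would agree and water blanks would stay clean. Here, however, the error would have to affect every rice stock and also the independently produced rice assembly. Contaminant sequences should also fall among those of their source, whereas these form their own rice cluster. That explanation is very unlikely.

Alternatively, an inherited element might be unusually conserved. At roughly 6 × 10⁻⁹ substitutions per site per year, two lineages separated for 50 million years accumulate about 0.6 substitutions per neutral site. Even with a perfectly conserved protein, synonymous changes alone should leave roughly 10–15% overall difference, against the 5% observed. Conservation would also not readily explain rice grouping with sorghum and sugarcane, whose close relative is maize. Differential loss of ancestral copies could alter the branching, but would leave the copies at least as old as the host split.

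The best-supported conclusion is that Route66 moved horizontally, probably from a relative of sorghum and sugarcane into an ancestor of the sampled rices. Comparing synonymous divergence with that of host genes would strengthen the case, while the exact donor, date and route remain unresolved.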